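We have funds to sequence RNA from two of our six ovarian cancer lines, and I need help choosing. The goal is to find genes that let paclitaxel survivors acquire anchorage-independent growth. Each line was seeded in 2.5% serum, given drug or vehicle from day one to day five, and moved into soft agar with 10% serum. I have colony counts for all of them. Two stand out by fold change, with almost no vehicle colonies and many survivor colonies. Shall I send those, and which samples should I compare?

Soft agar counts can depend on the serum that cells received in the days before harvest, even when every gel contains 10%. A capable line may form almost no colonies after low-serum culture. Your ranking could therefore favour the lines whose controls were most suppressed, and you would be sequencing a response to low serum while calling it an acquired ability. Settle the baseline before choosing.

1. Grow each line untreated for five days in 2.5% and in 10% serum, then plate both in agar. Evidence for this suppression is limited, and its threshold and duration are unknown, so each line needs its own check. Use the counts to plan density and imaging.
2. Where preculture makes no difference, keep your existing comparison. For the other lines, repeat vehicle and paclitaxel at both serum levels. Set the level at seeding, and match attachment and recovery periods between paired arms.
3. Harvest everything identically into 10% serum, retaining large, granular survivors. Count three times and plate equal viable numbers in triplicate. Freeze cells from each arm for RNA.
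4. Score at a fixed time between days 10 and 20, starting with the full-serum vehicle wells. Colonies there, alongside empty wells from viable low-serum controls, indicate suppression. If both are empty, check viability, the gel, and whether the line can grow in agar at all.
5. Calculate efficiency as colonies divided by viable cells plated. Subtract vehicle from paclitaxel efficiency within each serum level. Drop the fold changes, since a colony or two in the denominator can reorder your lines.
6. Prefer lines with a reproducible increase at both levels, or a clear increase over a baseline that is insensitive to serum.

Sequence independent replicates, comparing survivors with vehicle cells of the same serum history. A line that improves only at 2.5% suits a narrower question about how treatment might preserve or restore existing growth.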